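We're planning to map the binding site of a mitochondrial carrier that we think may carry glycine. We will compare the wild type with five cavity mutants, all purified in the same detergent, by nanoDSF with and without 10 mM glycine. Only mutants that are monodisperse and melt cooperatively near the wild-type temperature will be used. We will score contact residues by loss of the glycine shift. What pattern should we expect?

Most people would fear misfolded mutants, but your entry criteria deal with gross misfolding. I would look instead at the assumption that all of a ligand's stabilizing effect comes from its binding site. Some small molecules stabilize proteins with no regard to what they recognize, and that contribution need not disappear when a site is destroyed.

You may therefore see a small shift in the wild type and much the same in every mutant. If the carrier does bind glycine, a mutant that has lost binding could still keep part of its shift. You could wrongly clear a true contact residue, or spend months mapping a site for something that was never a ligand.

Glycine and alanine can give detergent-purified mitochondrial carriers roughly 0.5–1°C of nonspecific stabilization at only 10 mM. How they do so is unknown, and your detergent may change the amount. Repeating the shift, reproducing it with alanine or finding other compounds inactive would not show recognition.

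Start by testing glycine at 10 and 50 mM on the wild type and on the phosphate, ADP/ATP and oxoglutarate carriers. Keep buffer, detergent and lipid matched, and refer each protein to its own baseline. Some carriers do transport glycine, so if your wild type responds well above these, go ahead and look for mutants that fall to their level. If it doesn't, test the wild type and mutants by liposome uptake instead.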